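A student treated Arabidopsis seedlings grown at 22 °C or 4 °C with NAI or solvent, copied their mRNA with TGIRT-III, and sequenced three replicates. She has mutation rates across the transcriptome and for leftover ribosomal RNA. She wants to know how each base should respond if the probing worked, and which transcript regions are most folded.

Check each base separately before normalizing, and provisionally expect adenine to respond least.

**1. How should she make this check?**

She should subtract control from treated mutation rates wherever both libraries have at least 1,000 reads. For each temperature and replicate, she then divides adenine's mean increase by that of the other bases. A ratio consistently below one indicates a deficit. She should assume no order among C, G and U.

**2. Adenine usually responds strongly in SHAPE, so would a deficit mean that it is paired?**

That does not follow. With NAI and TGIRT-III, even unpaired adenines can give little signal, so pooled normalization can make A-rich regions look folded. The evidence comes from one protocol, so she should inspect accessible, unpaired ribosomal positions. Weak adenines there point to the assay.

**3. How should she then identify folded regions?**

She should compare 50-nucleotide windows with and without adenines. For folding, she can scale each base separately if adenine distinguishes paired from unpaired sites, and otherwise omit its constraints. Either untested correction must improve agreement with the known ribosomal structure to be kept.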